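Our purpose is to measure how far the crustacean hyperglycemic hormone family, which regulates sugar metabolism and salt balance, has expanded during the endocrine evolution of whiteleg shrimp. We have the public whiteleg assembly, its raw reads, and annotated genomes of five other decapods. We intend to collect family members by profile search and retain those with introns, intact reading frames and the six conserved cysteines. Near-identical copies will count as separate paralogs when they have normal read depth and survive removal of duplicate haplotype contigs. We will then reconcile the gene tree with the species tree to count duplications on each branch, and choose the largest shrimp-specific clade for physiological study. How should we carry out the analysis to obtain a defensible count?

The reads come from a heterozygous animal, so two alleles could assemble separately and pass as paralogs. Each would have roughly half the normal depth, however, and our depth check and haplotype removal cover that. Tandem copies could instead collapse into one, but they would reveal themselves through excess depth, and would simply make our count of resolved copies conservative.

Next comes the profile search. These genes are short and easily missed by annotation. If we search the whiteleg assembly directly but use only the predicted proteins of the other decapods, their missing genes could make old duplications look shrimp-specific. That would bias the very number we want.

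Then we have to ask what else could pass the filters. Introns, intact frames and six cysteines identify a plausible family member, but do not establish that it belongs to the shrimp's endocrine system. Penaeid genomes, including whiteleg, contain endogenous nimaviruses, large relatives of white spot syndrome virus that can occur in multiple copies and carry host-like genes with introns, including members of this hormone family. Each separately assembled insertion could have normal depth and survive haplotype removal. Its hormone-like genes would cluster tightly with those of other insertions, and reconciliation would read viral spread as repeated shrimp duplication. Choosing the largest shrimp-specific clade would then favour exactly those genes. We can be confident that the filters would not reliably exclude them, although how many are present remains uncertain.

We should therefore run the planned analysis with two additions. First, we search and annotate all six assemblies in the same way. Second, before reconciliation, we classify every locus by its surroundings, looking across its scaffold for nimaviral genes, repeated viral segments and conserved decapod neighbours, with raw reads supporting the joins. Copies in host surroundings provide the endocrine duplication count and the clade for physiology, while viral copies and those on contigs too short to classify are reported separately.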